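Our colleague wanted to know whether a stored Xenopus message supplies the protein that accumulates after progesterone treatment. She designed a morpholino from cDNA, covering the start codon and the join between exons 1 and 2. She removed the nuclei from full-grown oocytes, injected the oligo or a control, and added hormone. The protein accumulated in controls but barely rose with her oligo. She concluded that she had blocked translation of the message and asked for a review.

Her interpretation is sound. The position of the target would deserve attention in cells that were transcribing and splicing this gene. There, an oligo spanning an exon junction can cause retention of the intervening intron, even when only about 12 consecutive bases pair with the precursor, although the evidence for this is narrow. An oligo lying wholly inside an internal exon can also cause that exon to be skipped, even when it covers the start codon. In such cells, a blot would leave the mechanism open, and we would request RT-PCR for both longer and shorter products.

She removed the nuclei before injecting, however. The oligo encountered maternal mRNA that had already been spliced, and no new precursor could be made. Neither splicing outcome can explain her result, so she does not need that assay.

She should finish with the ordinary controls. These are to normalise the blot to a loading control, repeat with oocytes from another female, and confirm the effect with a non-overlapping morpholino. She can then report it as inhibition of translation.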